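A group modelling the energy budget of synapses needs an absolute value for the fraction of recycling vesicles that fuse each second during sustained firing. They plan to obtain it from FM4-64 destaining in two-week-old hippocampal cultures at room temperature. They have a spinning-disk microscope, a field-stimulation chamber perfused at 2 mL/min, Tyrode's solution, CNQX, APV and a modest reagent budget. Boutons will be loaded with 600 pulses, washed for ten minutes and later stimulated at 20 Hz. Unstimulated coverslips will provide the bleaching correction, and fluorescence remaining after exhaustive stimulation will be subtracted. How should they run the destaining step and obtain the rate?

Falling bouton fluorescence measures FM4-64 leaving the membranes in the imaged spot. Turning that into a fusion rate requires each fusing vesicle to lose its dye, the dye to leave the bouton promptly, and labelled vesicles to represent the whole pool. Unstimulated coverslips handle bleaching, the final subtraction removes unreleasable staining, and CNQX with APV suppresses recurrent firing. None of these shows that one fusion empties one vesicle.

FM4-64 is lipophilic and takes time to leave membrane. After fusion it can linger on the surface, rebind nearby or be retrieved with the vesicle. At 20 Hz, dye may reach the surface faster than it clears, so a clean exponential could partly reflect washout and underestimate fusion, though findings on this lag vary from lab to lab. Perfusion at 2 mL/min exchanges the bath but does little for narrow spaces around synapses. That bias might be tolerable in a comparison, but here it passes directly into the energy budget.

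I would include a dye scavenger, ADVASEP-7 at about 1 mM, during destaining itself, and also in the bleaching controls. After loading and washing, record a baseline in Tyrode's with both blockers and scavenger, image at about 1 Hz through the 20 Hz train, and finish with exhaustive stimulation. Correct for bleaching, subtract the residual and normalize to the starting releasable signal. The negative slope divided by the remaining signal gives fractional loss per second. Fit the early part of the train after the initial burst, because vesicles that have already emptied fuse again invisibly, making the tail unrepresentative.

On a few coverslips, halve the scavenger concentration. If the rate is unchanged, clearance is probably no longer limiting and they can use the 1 mM value. If it slows, raise the concentration until the rate plateaus, provided the cells stay healthy. Even a plateau cannot exclude brief fusions that retain dye, so they should enter the scavenger-assisted rate in the model as a lower bound on fusion over that interval, at 20 Hz and room temperature.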